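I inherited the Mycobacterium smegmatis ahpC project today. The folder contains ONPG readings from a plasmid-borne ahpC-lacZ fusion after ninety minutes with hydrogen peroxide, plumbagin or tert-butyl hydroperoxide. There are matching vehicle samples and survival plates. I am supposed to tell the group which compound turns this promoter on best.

My readout is a protein that sat through the treatment. If these compounds inactivate it unequally, simple ratios could reverse their order while the vehicle samples and plates look fine. Reports of such damage are thin, so I need to check our doses.

I will expose extract from untreated reporter cells to each compound or vehicle for ninety minutes, with oxidant-only blanks, adding reductant only at the assay. I will also treat an operator-deleted fusion and see whether its activity drops relative to its lacZ mRNA. A loss beyond replicate scatter in either test disqualifies the enzyme readings at that dose.

For the ranking itself, I want quantitative RT-PCR of ahpC and lacZ from three independent cultures, including controls lacking reverse transcriptase. After confirming steady 16S rRNA and near-perfect efficiency, I will subtract its Ct from each target's Ct to get ΔCt. Induction is then 2^(ΔCt vehicle − ΔCt treated).

I will show activities from those same flasks alongside, but the transcripts will settle any disagreement.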